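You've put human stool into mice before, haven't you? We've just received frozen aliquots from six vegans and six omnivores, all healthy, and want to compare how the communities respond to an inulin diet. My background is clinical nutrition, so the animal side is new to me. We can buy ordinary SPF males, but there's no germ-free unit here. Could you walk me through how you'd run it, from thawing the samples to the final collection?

I haven't, being an AI, but antibiotic-treated SPF mice are a workable route, with partial engraftment. Arrange ethics and biosafety approval and gavage training first. Donors are your replicates, so allow four mice each, split into inulin and control cages of two, totalling 48. Pilot two donors first, checking that their bacteria persist for the five weeks you need.

Acclimatise six-week-old males for two weeks on purified control diet. Give ampicillin and neomycin at 1 g/L and vancomycin at 0.5 g/L in drinking water for ten days, weighing daily. Confirm depletion by 16S qPCR, then allow 48 hours on plain water in sterile cages.

Thaw one aliquot per dose, anaerobically if possible. Suspend at 100 mg/mL in reduced PBS with 0.05 percent cysteine, strain and promptly gavage 200 µL. Dose on three consecutive days, changing gloves between donors. Ask whether the stool was frozen with glycerol, since viability is lower without it.

After two weeks, feed 5 to 10 percent inulin or a matched cellulose diet for three weeks. Collect pellets before antibiotics, before the diet switch and weekly, sequencing them alongside the inocula to verify engraftment. Total 16S qPCR cannot confirm this, because the mice's own bacteria regrow even if the transfer fails.

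Finally, harvest at a consistent time of day, weigh the caeca and snap-freeze their contents for sequencing and short-chain fatty acids. Compare each donor's inulin response between vegans and omnivores.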